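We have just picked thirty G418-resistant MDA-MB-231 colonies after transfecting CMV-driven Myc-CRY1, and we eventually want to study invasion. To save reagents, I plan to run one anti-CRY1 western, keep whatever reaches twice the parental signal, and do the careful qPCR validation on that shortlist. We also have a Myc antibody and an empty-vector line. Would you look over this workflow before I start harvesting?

Shortlisting by total protein is standard practice, but here it can throw away functional clones before your qPCR ever sees them. CRY1 suppresses its endogenous gene and the PER partners that slow its breakdown. Even a large excess of mRNA can therefore accompany stronger repression with less protein than parental cells contain. Drop the twofold rule, and don't substitute a gentler one.

Make your inexpensive first blot an anti-Myc blot, and carry forward every colony with a full-length band of any strength. Test DBP mRNA in all of those against parental and empty-vector cells cultured identically. Use 2^(−ΔΔCt), avoiding GAPDH and other glycolytic references. Keep clones that reliably fall below the range of control replicates, without consulting their invasiveness.

Then use anti-CRY1 descriptively, quantifying the tagged band, the endogenous band and their sum. Look for endogenous CRY1, PER1 and PER2 to decline as BMAL1 rises. If the sum is low, check CRY1 mRNA and possible epitope masking. Nobody has established how common low totals are, so confirm whatever pattern you find in several independent clones.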